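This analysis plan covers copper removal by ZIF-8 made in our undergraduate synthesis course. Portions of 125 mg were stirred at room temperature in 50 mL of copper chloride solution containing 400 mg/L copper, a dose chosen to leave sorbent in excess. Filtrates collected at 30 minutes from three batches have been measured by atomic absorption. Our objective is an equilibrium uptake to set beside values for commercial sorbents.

Equilibrium will be determined from a full time course. ZIF-8 can capture copper quickly and then release some as its framework transforms, even when present in excess. The final uptake may lie 20–25% below a reproducible half-hour figure. Not every laboratory sees this, so we will test for it directly.

Triplicate suspensions will be filtered promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Uptake will be calculated as q = (C₀ − Cₜ)V/m, the fall in concentration multiplied by volume and divided by initial sorbent mass.

We will first graph dissolved copper, looking for a rebound beyond replicate scatter. The reported equilibrium will come from several consecutive late points that agree within error, with any peak labelled transient. If uptake falls, pseudo-second-order fitting will be omitted because it assumes a continual rise.

Diffraction before and after exposure will show whether the plateau belongs to a new phase. Recovered solids will be weighed and digested to balance copper and zinc. Commercial values will be compared only at similar contact times and metal-to-sorbent ratios.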